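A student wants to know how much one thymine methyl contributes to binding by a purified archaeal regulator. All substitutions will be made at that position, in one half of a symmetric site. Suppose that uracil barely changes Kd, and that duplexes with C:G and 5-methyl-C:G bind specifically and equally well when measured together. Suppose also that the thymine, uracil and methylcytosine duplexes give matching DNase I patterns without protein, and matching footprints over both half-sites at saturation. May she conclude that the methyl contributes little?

Question 1. When does a small uracil effect invite a wrong conclusion?

It does so when it is the only evidence against methyl recognition, because Kd reflects net energy alone. At one operator position, purified phage 933W repressor accepts uracil with little loss of affinity while forming a complex with a very different footprint. It also favors methylcytosine over cytosine there by roughly fivefold or more.

Question 2. Does either warning sign appear in this student's case?

Neither does. Her two cytosine duplexes differ only by the methyl, so hidden sensitivity would appear as tighter binding to the methylated one. They bind equally, and because both bind specifically, the tie isn't merely background binding. An altered complex would be indicated by cleavage differences that emerge on adding protein, but her bound patterns agree.

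Question 3. What should she report?

The ordinary interpretation is reasonable, since both affinity comparisons and the footprints point the same way. She should state that this methyl contributes little to binding under her conditions and proceed to the next position.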